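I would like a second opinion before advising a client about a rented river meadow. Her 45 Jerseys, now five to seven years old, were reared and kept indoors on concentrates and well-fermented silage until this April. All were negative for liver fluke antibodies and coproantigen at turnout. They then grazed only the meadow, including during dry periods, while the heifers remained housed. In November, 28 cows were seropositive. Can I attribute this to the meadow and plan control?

Yes, you can. Positive results in older cows are ambiguous when earlier, untreated grazing could have left flukes that maintain antibodies for years. These Jerseys had never grazed and tested negative at turnout, so they seroconverted this season, with the meadow as their only pasture.

Go ahead with control in the cows. Choose a flukicide authorised for their lactation status, time it for the fluke stages it kills, and observe milk withdrawal periods. Restrict access to the meadow's wet areas, and follow bulk milk antibodies to track progress.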